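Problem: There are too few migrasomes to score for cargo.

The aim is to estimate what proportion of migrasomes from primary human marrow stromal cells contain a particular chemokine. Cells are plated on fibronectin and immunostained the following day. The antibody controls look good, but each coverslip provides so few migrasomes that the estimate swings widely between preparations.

Switch to glass coated with 5 µg/cm² poly-L-lysine, and fix about 24 hours after plating. A steadier cargo estimate needs more migrasomes. Fibronectin encourages crawling, but stationary stromal cells generate migrasomes too, wherever an edge retracts. Poly-L-lysine probably secures the resulting fibres better, and it can outyield fibronectin, laminins and collagen IV. Include stationary cells and inspect every side of them. Support for this advantage is limited, so verify counts per cell against fibronectin before using more antibody, and state the coating when you report the chemokine-positive proportion.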